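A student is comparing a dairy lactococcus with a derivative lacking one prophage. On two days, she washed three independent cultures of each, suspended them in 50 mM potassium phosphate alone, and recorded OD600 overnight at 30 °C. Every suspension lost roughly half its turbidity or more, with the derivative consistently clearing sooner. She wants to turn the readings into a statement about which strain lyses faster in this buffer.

Blank-corrected optical density is approximately proportional to the amount of unlysed cells. Dividing the reading at time t by the starting reading gives the fraction remaining, so percentage lysis is 100 × (1 − ODt/OD0).

Subtracting one strain's percentage from the other's can conceal a real difference in two ways. Detergent may override a membrane-dependent distinction, or both percentages may stay too near zero to separate. Those risks are the reason for crossing detergent with temperature and looking especially at plain buffer at 37 °C.

Here the buffer contained only phosphate, and both strains lysed extensively. Neither problem is present, so the ordinary analysis of her existing readings is appropriate.

She should calculate lysis for each culture, plot the curves, and compare strain means at a common time before they level off. The gap should be reported with a confidence interval based on independent cultures, allowing for day. If it clearly exceeds that uncertainty, the derivative lyses faster in this buffer at 30 °C. Attributing the change to the prophage would require restoring it.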